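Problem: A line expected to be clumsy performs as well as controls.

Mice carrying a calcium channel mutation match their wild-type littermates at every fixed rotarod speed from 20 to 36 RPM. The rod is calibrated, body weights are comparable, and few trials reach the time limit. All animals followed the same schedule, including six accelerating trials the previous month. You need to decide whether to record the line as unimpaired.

Possible cause: Those accelerating trials may have taught the mutants to compensate. Identical schedules can benefit genotypes unequally, even at demanding speeds.

Action: Test age-matched littermates that have never used the rod. Failing that, run an unfamiliar challenge, such as rapid reversals, alongside a repeat of the familiar test. Impairment confined to naive mice or the new task suggests compensation, while normal performance supports intact coordination. Evidence for this masking is limited, so do not presume a deficit. Meanwhile, record "no difference detected in rotarod-experienced mice; masking by practice remains possible".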